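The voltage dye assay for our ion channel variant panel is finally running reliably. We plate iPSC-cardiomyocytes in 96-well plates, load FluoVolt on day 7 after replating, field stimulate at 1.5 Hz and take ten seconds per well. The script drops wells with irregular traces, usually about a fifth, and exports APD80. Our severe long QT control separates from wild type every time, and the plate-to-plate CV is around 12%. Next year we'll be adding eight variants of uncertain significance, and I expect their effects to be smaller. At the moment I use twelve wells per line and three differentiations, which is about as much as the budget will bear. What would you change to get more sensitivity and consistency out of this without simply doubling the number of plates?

I'd first examine the discarded fifth, since afterdepolarisations and failed capture may be your phenotype. Even 1.5 Hz can selectively lose long-APD wells. Report exclusions by line and reason, then make these changes:

1. Pace at 1 Hz or slower if spontaneous beating allows, because slower rates keep those wells and usually magnify repolarisation defects. Record unpaced first too, comparing at similar cycle lengths, since pacing may mask some hERG variants by pre-empting diastolic drift.

2. Reread each well after a submaximal challenge, such as 10 to 30 nM E-4031, to expose reduced reserve. Include vehicle wells for drift.

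3. Trade wells for batches, using six wells across five or six differentiations, since batch variation usually dominates.

4. Normalise to isogenic wild type on every plate, randomise positions and keep temperature and dye timing constant. Analyse with differentiation as a random effect.

Before starting the unknowns, validate with one mild pathogenic and one benign variant, as your severe control cannot establish sensitivity to small effects.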